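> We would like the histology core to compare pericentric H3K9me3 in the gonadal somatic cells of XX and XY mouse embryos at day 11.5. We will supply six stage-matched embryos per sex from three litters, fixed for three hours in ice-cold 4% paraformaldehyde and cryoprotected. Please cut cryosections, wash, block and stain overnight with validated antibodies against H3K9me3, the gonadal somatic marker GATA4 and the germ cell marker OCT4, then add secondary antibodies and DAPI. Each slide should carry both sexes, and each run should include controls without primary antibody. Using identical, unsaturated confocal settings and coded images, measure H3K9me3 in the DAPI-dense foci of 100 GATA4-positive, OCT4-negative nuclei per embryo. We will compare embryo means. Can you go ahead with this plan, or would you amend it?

Let's see whether anything here could create or conceal a sex difference. Fixation comes to mind first, because antibody access to compact chromatin can depend on crosslinking. But three hours in cold paraformaldehyde is a mild, ordinary treatment for tissue this small, sectioning opens the cells, and the incubation is overnight. From what I know of mouse somatic nuclei, their chromocentres stain readily for H3K9me3 under such conditions. I see no reason to add retrieval.

Next, are we comparing equivalent cells? At day 11.5, Sry is active and the gonads are beginning to diverge, so a marker such as SOX9 would select different populations by sex. GATA4 labels the somatic cells of both, and OCT4 excludes germ cells, whose chromatin is being reprogrammed. The mixture of somatic subtypes may differ a little, but that is part of the population you are asking about. Stage matching deals with the rapid development at this age.

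The inactive X could add a DAPI-dense body to XX nuclei alone. However, it is chiefly marked by H3K27me3, and in mouse it is generally much less conspicuous by DAPI than the many chromocentres, so I would expect little influence on the average. Choosing foci by DAPI also avoids selecting them by the very signal being measured.

I also wonder about proliferation, which rises in the XY gonad around now. Phosphorylation of the neighbouring serine 10 can hinder some H3K9me3 antibodies. That modification is concentrated in late G2 and mitosis, though, which account for a small share of nuclei. A modest change in that share is unlikely to move an embryo mean much, and nothing suggests your validated antibody has this problem.

That leaves staining variation and false replication. Both sexes share each slide, imaging is unsaturated and coded, and the embryo is the unit of comparison. Six per sex could miss a subtle difference, but it is a reasonable design for an appreciable one.

None of these concerns warrants an amendment, and I am fairly confident in the plan. Send the embryos and we will proceed as written.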